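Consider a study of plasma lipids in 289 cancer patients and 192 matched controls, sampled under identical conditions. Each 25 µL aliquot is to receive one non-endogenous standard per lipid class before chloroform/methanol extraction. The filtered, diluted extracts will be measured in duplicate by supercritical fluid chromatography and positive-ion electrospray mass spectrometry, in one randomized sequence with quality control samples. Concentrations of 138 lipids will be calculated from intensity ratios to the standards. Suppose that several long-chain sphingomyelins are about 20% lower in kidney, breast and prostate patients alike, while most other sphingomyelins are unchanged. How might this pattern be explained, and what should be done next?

Every sphingomyelin is measured against a single standard, although extraction recovery and instrument response vary somewhat with chain length. Could that make the long-chain species appear selectively low? It would have to affect patients differently from controls. A species that responds 20% less strongly than its standard does so in both groups, and the factor cancels in the comparison. In the usual class-based supercritical fluid separation, sphingomyelins also elute close to their standard and experience similar ion suppression. An error in the standard itself would shift the whole class, yet most members are unchanged. With identical sampling and a randomized sequence, the decrease is best read as a real difference in plasma composition.

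Its appearance in three cancers suggests a shared process. Sphingomyelins inherit their acyl chains from ceramides, and the ceramide synthases prefer different chain lengths, so altered synthesis or fatty acid elongation could lower one subset while sparing the rest. Selective turnover or a change in the lipoproteins carrying these species could also contribute. Since much of the circulating pool comes from the liver, a systemic response to illness, involving inflammation or nutrition, is at least as plausible as direct consumption by tumours. The concentrations alone cannot choose among these mechanisms.

The next step is to estimate each difference with a confidence interval, controlling the false discovery rate across the 138 lipids and counting each person's averaged duplicates as one observation. Confirm the identities of the affected species by tandem mass spectrometry, and see whether the corresponding ceramides fall too. Then measure this predefined set in an independent cohort that includes benign and inflammatory conditions, recording stage, medication and lipoprotein levels. Samples taken before and after tumour removal would show whether the levels recover. For now, these sphingomyelins are candidate markers common to the three cancers, with little prospect of distinguishing one from another.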